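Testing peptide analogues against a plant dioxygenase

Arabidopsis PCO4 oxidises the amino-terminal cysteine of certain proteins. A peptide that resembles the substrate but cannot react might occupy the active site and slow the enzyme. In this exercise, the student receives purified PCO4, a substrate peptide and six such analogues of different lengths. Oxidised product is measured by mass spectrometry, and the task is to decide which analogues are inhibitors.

The answer depends heavily on the order of mixing. Inhibitors are customarily given time alone with an enzyme so that slow binders are detected. Unreactive mimics, however, can use that time to raise PCO4 activity several-fold, turning inhibition into apparent activation. They are thought to leave the enzyme in a more active shape after substrate displaces them. A vehicle control undergoes no such change and cannot cancel it. The primary assay must therefore deliver analogue and substrate together.

Prepare two double-strength solutions at pH 8, one holding enzyme, Fe(II) and ascorbate, and the other holding substrate and TCEP. Aim for final concentrations of 0.1 µM enzyme, 20 µM Fe(II), 1 mM ascorbate, 20 µM substrate, 5 mM TCEP and 200 µM analogue. Place the analogue in the substrate solution for the primary series, and in the enzyme solution for a second series. Each series needs vehicle and an unrelated peptide as controls.

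After six minutes at 25 °C, mix the solutions in equal volumes. Avoid combining enzyme and substrate beforehand under anaerobic conditions, which can itself enhance activity. Stop samples with formic acid at 0, 0.5, 1, 1.5, 2 and 5 minutes. Select the linear region of every curve individually, as fast reactions bend sooner.

Divide each slope by the vehicle slope of the same series to obtain R. Identify inhibitors from the primary series, requiring R to fall below one by more than control variation, and verify them by dose-response with identical mixing. Enhancement may persist even here, so an unchanged rate does not exclude binding.

In the second series, a smaller R points to slow inhibition and a larger R to priming. Check that any increase exceeds that from the unrelated peptide, and compare absolute rates with freshly diluted enzyme to distinguish activation from stabilisation.

The mechanism remains unproven, and the evidence is confined to one enzyme and mimics of one substrate. With related enzymes, try both orders first.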